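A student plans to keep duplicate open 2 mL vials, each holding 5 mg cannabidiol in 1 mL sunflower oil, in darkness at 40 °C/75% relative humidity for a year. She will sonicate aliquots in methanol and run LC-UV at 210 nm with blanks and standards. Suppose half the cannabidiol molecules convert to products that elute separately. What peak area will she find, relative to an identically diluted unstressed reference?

Sunflower oil is rich in linoleate and will oxidise considerably during a year in warm, open vials. Some of its products dissolve in methanol and absorb at 210 nm, so the aged samples will have a busier background than the reference. To distort the result, however, those products must elute with cannabidiol and rival its signal. On a typical reversed-phase column, most small oxidation fragments elute earlier and most oxidised triglycerides much later, while the remaining 2.5 mg/mL of cannabidiol absorbs strongly. Substantial overlap is therefore unlikely, and oil aged alongside the samples is the appropriate blank to confirm this.

Leaving the vials open will hardly change the concentration, since neither oil nor cannabidiol is appreciably volatile at 40 °C, and uptake of oxygen and water should alter the mass by roughly a few per cent.

With comparable extraction and a response within the linear range, she should find a cannabidiol peak with about 50% of the reference area. Its degradation products elute separately and add nothing to that peak.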